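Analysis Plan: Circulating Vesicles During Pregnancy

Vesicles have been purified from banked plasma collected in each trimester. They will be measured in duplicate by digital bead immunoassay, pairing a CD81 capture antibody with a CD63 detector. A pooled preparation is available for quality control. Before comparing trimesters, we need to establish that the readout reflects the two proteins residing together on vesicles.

Our negative control will be pooled material sonicated cold, without detergent, for approximately 20 minutes. Tween-20 is excluded because concentrations up to 15% can increase signal almost threefold, probably through additional fragments positive for both markers. Using equal inputs and average enzymes per bead, we will report (sonicated − blank)/(untreated − blank), expecting a value close to zero. Since the timing has little validation, an initial series of 0, 5, 10, 20 and 30 minutes will fix the shortest treatment giving a stable, near-background reading.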